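Why would a sensible filter throw away the right answer? Maize geneticists tracing a mutation that restores pollen fertility may demand it in every fertile descendant. But crosses also select new restoring mutations elsewhere, so one exceptional plant can eliminate the correct gene.

Genome analysts track mobile SVA elements that carry neighbouring DNA to new sites. Requiring that cargo to be long and map uniquely misses tiny segments and those shared by sibling insertions. Both filters demand something that real cases can lack.

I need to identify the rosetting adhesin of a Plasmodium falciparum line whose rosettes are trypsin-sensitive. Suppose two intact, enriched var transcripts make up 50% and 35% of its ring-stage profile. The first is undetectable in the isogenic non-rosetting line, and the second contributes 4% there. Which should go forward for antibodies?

Demanding absence from the control would be my version of those filters, with that 4% as the exceptional plant. I could lose the adhesin and credit its neighbour.

Unlike sequence matches, staining would give me false reassurance. A variant unique to a rosetting line can stain nearly every mature infected cell yet be a passenger, probably displayed alongside the adhesin, though the evidence comes from few lines.

So I will make both NTS-DBLα domains together, test erythrocyte binding at 100 µg/ml, and compare IgG against each for rosette disruption at 0.1–100 µg/ml, with irrelevant IgG as a control. I will name the adhesin when binding, disruption and staining agree.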